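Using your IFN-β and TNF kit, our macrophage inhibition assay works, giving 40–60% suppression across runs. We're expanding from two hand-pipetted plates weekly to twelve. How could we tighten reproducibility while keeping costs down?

Suppression of 40 to 60% is respectable for a cell assay, so I'd keep the biology as it is and concentrate on batching reagents and simplifying the pipetting. Run three batches of four plates or two of six, trying one batch alongside your current method first.

- Standardise the cells, which usually contribute the most variation. Freeze a large bank and fix the passage range or differentiation day, seeding density and counting method.
- Reserve single lots of serum, stimulus, IFN-β and TNF kits, and overlap old and new lots before switching. Store IFN-β at −80°C in single-use aliquots with carrier protein.
- Use master mixes and an electronic multichannel pipette. Remix cells between plates, and stagger stimulation and harvest so that incubation times match.
- Limit edge effects by resting freshly seeded plates at room temperature for 20 to 30 minutes and incubating them unstacked. Fill outer wells with PBS if evaporation persists.
- Put unstimulated, stimulus-only and reference IFN-β wells on every plate, and calculate suppression within that plate. Add an aliquot of pooled supernatant to every ELISA to distinguish assay drift from cell variation.

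The ELISA will probably be your biggest cost. Keep triplicate culture wells but assay each once, provided your ELISA duplicates already agree within about 10%. Retain duplicate standards on each plate, and freeze spare supernatant so that a failed ELISA doesn't mean repeating the culture.

Ask for bulk pricing, and compare it with coating your own plates using a matched antibody pair. That is usually much cheaper, but adds an overnight step and needs checking against the kit on 20 to 30 samples. At this scale, a plate washer is a better buy than a pipetting robot.

Set acceptance limits from your existing runs, such as replicate CVs below 15% and the pooled control within 20% of its mean. Chart raw TNF alongside suppression, because a steady percentage can hide cells that are gradually losing their response.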